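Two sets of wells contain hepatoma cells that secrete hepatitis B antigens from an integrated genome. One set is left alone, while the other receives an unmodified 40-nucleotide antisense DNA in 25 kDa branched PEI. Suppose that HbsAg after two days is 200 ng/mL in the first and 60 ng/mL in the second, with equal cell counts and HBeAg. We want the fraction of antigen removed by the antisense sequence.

Antigen reaches the medium when RNA is translated and the protein is exported. Antisense recognition reduces the usable RNA, leaving a fraction s of the output. Separately, complexes of short DNA and branched PEI can reduce secreted HBsAg regardless of targeting, leaving a fraction b while sparing viability and HBeAg.

Assuming these losses multiply, 60 = 200 × b × s. The apparent 70% knockdown therefore tells us only that bs = 0.30.

To isolate b, remove recognition and preserve everything else. Use a non-targeting 40-mer complex with the same strandedness, backbone, dose and PEI-to-DNA mass ratio. Omitting either component, or substituting plasmid, abolishes the very effect we need to measure.

This control gives C = 200b. With targeting signal T, specific knockdown is 1 − s = 1 − T/C. Were C 80 ng/mL, the answer would be 25%.

Expect b around 0.4-0.5, but measure it at each dose, since that range has not been widely confirmed. Report both signals against untreated cells. True RNA degradation should also appear as transcript loss and persist with another carrier whose uptake you have verified.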